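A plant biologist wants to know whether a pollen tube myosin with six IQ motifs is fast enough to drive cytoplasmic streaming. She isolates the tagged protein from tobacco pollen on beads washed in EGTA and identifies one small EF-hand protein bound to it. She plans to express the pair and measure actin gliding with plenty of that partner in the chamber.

**Does this partner fill all six motifs?**

It may not. Washing selects the tightest binder. Calmodulin can vanish from EGTA beads despite occupying most sites on the functional, calcium-free motor.

**How should she check?**

She should compare pulldowns in 1 mM calcium and 1 mM EGTA against IQ-deleted controls. Whatever appears, she should titrate calmodulin (0–10 µM) and her partner into EGTA gliding assays, separately and together.

**Why not simply add plenty of partner?**

Excess can slow gliding, probably by taking calmodulin's sites. If so, she should supply it through coexpression alone and keep calmodulin saturating.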